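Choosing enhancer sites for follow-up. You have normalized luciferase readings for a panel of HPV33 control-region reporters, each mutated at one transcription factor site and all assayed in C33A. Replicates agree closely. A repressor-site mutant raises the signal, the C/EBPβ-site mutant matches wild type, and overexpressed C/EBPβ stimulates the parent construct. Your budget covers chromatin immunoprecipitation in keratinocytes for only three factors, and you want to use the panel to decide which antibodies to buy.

A quick ranking would discard C/EBPβ, although it may matter in keratinocytes. Mutations in its activating HPV sites tend to be silent in C33A while lowering activity as much as fourfold elsewhere. The line's shortage of the SWI/SNF ATPases BRM and BRG1 is a possible, unproven cause. Neither apparent control clears the cells: repression can persist in C33A, and excess factor may stimulate indirectly.

Mark the site as unresolved, and do the following before ordering.

1. Check BRM, BRG1 and the balance of activating LAP to inhibitory LIP isoforms by immunoblot.
2. Retest the panel in HeLa and, ideally, keratinocytes alongside C33A, including a proven activating-site mutant.
3. Titrate each reporter against a fixed normalizer, and compare its curve area with wild type within each host.
4. Confirm that the C/EBPβ mutation eliminates binding in vitro.
5. Rank activating sites using only hosts in which the control mutant loses activity.

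Reports conflict, and support for the HPV33 decrease in keratinocytes is weak, so let your retest determine the purchase.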